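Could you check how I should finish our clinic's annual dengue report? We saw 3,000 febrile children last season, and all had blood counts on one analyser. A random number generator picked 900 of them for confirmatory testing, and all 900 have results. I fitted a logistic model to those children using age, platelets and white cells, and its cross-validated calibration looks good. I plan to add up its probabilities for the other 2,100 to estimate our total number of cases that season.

Go ahead and sum the probabilities for the 2,100 untested children, then add the confirmed cases among the 900. Divide by 3,000 for the season's prevalence.

Summing predictions misleads when a model is carried to another hospital, age group or season. The answer is then pulled towards the training prevalence, and differences in patients or analysers can pass for differences in disease frequency. That calls for fresh confirmed diagnoses. Your tested children, however, were drawn at random from the very group you are describing. They differ from the untested children only by chance, and they already are a representative local sample. You need no prevalence adjustment or further testing.

For an interval, resample all 3,000 records with replacement, refit on the tested children in each resample, and repeat the calculation. Take the 2.5th and 97.5th percentiles. Report the plain positive fraction among the 900 alongside your estimate, as the two should agree closely. State that the figure describes febrile children attending your clinic during that season.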